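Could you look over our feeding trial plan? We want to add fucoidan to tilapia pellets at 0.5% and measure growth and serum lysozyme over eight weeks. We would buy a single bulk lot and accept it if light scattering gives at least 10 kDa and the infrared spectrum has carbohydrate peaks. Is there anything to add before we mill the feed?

You could end up crediting fucoidan for a diet containing none. One marketed powder gives roughly that size and those peaks with no detectable fucose, barely any sulfur and only mannitol in its sugar profile.

Before milling, require an infrared sulfate band at 1210–1260 cm⁻¹. Then have 10 mg hydrolyzed in 2 M trifluoroacetic acid (120 °C, 2 hours) and profiled by HPAEC-PAD, with mannitol included as a standard. Order combustion analysis too, and estimate sulfates per sugar as 2.25 × (%S/%C). Accept the lot only if fucose is a major sugar and sulfate is substantial.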